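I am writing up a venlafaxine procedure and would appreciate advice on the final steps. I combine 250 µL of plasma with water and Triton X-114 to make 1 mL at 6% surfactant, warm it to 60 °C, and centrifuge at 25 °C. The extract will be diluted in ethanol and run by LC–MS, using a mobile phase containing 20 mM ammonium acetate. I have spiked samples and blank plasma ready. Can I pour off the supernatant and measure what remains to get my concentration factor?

Yes, ordinary decanting suits this mixture. Extra handling becomes necessary when the extraction itself is heavily salted: with 20–30% (w/v) ammonium acetate, a second aqueous layer can lie below the surfactant and must be taken out by microsyringe. Your ammonium acetate is only in the mobile phase, so it has no influence on the separation in the tube. With no salt added there, expect water above and surfactant at the bottom.

Glance at the first tube to locate the viscous phase, pour off the supernatant, and measure the remainder before adding ethanol. On a plasma basis, the theoretical concentration factor is 250 µL divided by that volume in microlitres. To describe the solution you inject, divide 250 µL by its final diluted volume instead. Say in the write-up that both figures refer to plasma.

Neither figure accounts for drug lost during extraction. Use your blank plasma to compare spikes added before and after extraction for recovery, and compare the post-extraction spike with a solvent standard for matrix effects.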